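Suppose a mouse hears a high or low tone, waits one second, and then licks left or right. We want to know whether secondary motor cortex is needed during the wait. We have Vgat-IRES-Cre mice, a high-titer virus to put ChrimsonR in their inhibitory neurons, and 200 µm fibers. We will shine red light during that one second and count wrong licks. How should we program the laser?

Many of you will want 40 Hz, to be certain the cortex is off. But we need it back on, too, because the lick comes next. In these mice, 10 Hz already suppresses the neighboring neurons completely. Drive the inhibitory cells faster, and the suppression persists after the laser stops. Now imagine that this cortex matters only for licking. Inhibition spilling out of the wait could produce errors, and you would announce a role in memory that isn't there.

Why does it persist? Perhaps the circuit is slow to recover, or perhaps the opsin keeps the inhibitory cells firing. Neither idea has been tested.

The rule is to use the lowest rate that gives full silence, and that rate belongs to the region. The lateral superior colliculus needs 20 Hz, because anything slower silences it only in part.

So for our cortex, wait at least two months for expression, set the 635 nm light to 2 mW at the patch cable tip, and fill that second with 2 ms pulses at 10 Hz.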